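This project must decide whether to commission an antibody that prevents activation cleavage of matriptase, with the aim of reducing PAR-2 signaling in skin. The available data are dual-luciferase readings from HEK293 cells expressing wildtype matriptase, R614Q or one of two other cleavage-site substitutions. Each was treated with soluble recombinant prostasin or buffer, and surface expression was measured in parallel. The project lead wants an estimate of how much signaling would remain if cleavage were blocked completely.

The decision will rest on new measurements with coexpressed, membrane-anchored prostasin. Soluble prostasin stimulates wildtype matriptase but leaves R614Q at background, even though this mutant signals about as well as wildtype with the anchored enzyme. The existing plates could therefore make blocking cleavage look highly effective when it would achieve little. Neither a responsive wildtype control nor equal surface expression excludes this error.

1. We will seed 250,000 HEK293 cells per coated well in 24-well plates and grow them for 24 hours.
2. Each well will receive 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. Prostasin will retain its anchoring signal. HAI-1 will be fixed because it restrains constitutive signaling and preferentially inhibits cleaved matriptase.
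3. Every variant, plus catalytically dead S805A and a no-matriptase control, will be paired with active prostasin, inactive S238A prostasin and empty vector.
4. We will replace the medium at 18 and 48 hours, serum-starve overnight and read both luciferases, adding no prostasin protein.
5. Fold induction will be firefly/Renilla divided by the no-matriptase ratio for the same prostasin condition. The fraction remaining will be (mutant fold − 1)/(wildtype fold − 1).
6. A valid run requires wildtype and R614Q to signal with active prostasin, while inactive enzymes and either protease alone stay near background. Failure of R614Q will trigger troubleshooting before other mutants are scored.
7. We will confirm with alkaline phosphatase-tagged PAR-2 in fibroblasts. At 48 hours after transfection, we will wash, collect medium for four hours and strip with 10 nM trypsin for 20 minutes. Released/stripped activity will be normalized to empty vector. Wildtype may act without prostasin here, but R614Q should need it.

Substantial remaining signal will count against commissioning the antibody. Because the format difference rests on one overexpressed mutant, any prediction for skin will need checking in skin cells.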